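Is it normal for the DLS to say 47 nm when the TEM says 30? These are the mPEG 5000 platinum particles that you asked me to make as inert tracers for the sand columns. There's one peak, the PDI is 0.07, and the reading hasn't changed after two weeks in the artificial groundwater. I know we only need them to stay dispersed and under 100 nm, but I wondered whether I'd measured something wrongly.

Yes, that's normal, and nothing here suggests a measurement error. TEM shows the platinum core, because the PEG gives almost no contrast and collapses on drying. DLS measures the whole particle moving through water, including its hydrated coating. Your 17 nm difference corresponds to about 8.5 nm on each side, which is reasonable for a well-packed layer of mPEG 5000. DLS also weights larger particles more heavily, which accounts for a little of the gap.

A single peak, a PDI of 0.07 and no change after two weeks in artificial groundwater are just what we wanted, so go ahead with the columns. Record both sizes, as core and hydrodynamic diameter, and use 47 nm for any diffusion or filtration calculations.

For the first run, include a dissolved tracer such as bromide and compare the breakthrough curves and recoveries, since that will show whether the particles also pass through the sand without sticking. Keep some of the injected suspension to analyse alongside the effluent, so the platinum recovery is based on what actually went in.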